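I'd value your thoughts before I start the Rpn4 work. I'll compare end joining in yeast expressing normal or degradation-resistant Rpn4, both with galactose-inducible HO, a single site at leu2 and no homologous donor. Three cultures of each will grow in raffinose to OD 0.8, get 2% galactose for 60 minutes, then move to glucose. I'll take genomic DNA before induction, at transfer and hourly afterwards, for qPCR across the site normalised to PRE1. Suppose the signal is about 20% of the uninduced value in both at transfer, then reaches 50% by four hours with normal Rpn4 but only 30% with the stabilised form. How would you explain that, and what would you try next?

Let's start with what we are counting. Only an uncut or rejoined site amplifies across the break, while PRE1 counts all the genomes. With no donor, restoring a cut site requires end joining.

Could unequal HO cutting explain the gap? We would need different amounts of starting damage, but both strains read 20% at transfer, so both have about 80% of sites broken. That worry falls away. Glucose shuts off HO transcription and the protein is short-lived, so recutting should fade early, which our hourly samples will help to check.

We should also consider growth, because cells with intact sites keep dividing while broken ones arrest. One doubling of the uncut fraction alone would lift 20% to roughly 30%, so some of the recovery may well be outgrowth. Could it create the whole difference? The ratio of intact to broken sites ends at 1 in the normal strain and about 0.43 in the other, so we would need roughly 1.2 extra doublings in four hours, when only about two are available. Stabilised Rpn4 may slow growth, but it would have to more than halve the rate, which ordinary growth curves would make obvious.

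Our likeliest explanation is therefore that stabilising Rpn4 makes end joining slower or less efficient. Apparent recovery is 30 of the 80 lost points, about 38%, against 10 of 80, about 13%, although we should not quote these as exact repair fractions.

Next we would measure growth through the same medium changes and repeat the time course in G1-arrested cells if mating type permits, including a dnl4 deletion in each background to establish the no-joining baseline. Survival after the HO pulse and recircularisation of a linear plasmid would test repair independently. For mechanism, we would measure Ku levels and recruitment to the break, then test whether weakening Rpn4-driven proteasome expression restores joining.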